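A listener lies in a scanner hearing everyday sounds, and we ask which layer of a neural network best resembles her auditory cortex. New listeners give much the same answer. But replace regression, which reweights the network's features, with a similarity measure that doesn't, and another layer may win.

Recruiting more listeners would never expose that. Replication tests only what you allow to change. Now consider a scheduling question.

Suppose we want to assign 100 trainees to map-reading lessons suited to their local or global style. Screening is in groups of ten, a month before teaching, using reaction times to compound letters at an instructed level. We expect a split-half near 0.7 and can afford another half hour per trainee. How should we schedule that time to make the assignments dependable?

You may want a longer sitting. But extra trials are our extra listeners, and the sitting is our unchanged metric. Some passing state probably colours all of it. We would grow more confident of the labels while many trainees changed sides before their first lesson.

In imaging, neither metric is known to be right. Here we have a criterion, because the score must last. Lengthening the letter task can lift its split-half to 0.8-0.9 and leave one-week retest near 0.3. Matching figures without being directed to a level can retest near 0.7, tentatively even for reaction time, despite a lower split-half.

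So spend the time on two short matching sessions a week apart, each mixing 32 free-choice trials with 32 that have one correct match. Bootstrap trainees for both correlations. So short a split-half sets no trustworthy ceiling, and if retest equals or exceeds a low one, keep the score and add trials there.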